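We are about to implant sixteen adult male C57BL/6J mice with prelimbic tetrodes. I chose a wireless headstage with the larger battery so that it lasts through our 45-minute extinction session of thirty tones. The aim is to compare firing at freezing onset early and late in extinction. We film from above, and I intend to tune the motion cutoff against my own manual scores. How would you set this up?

That larger battery will sit on the mouse's head for 45 minutes. Even an adult male may settle with his head tilted or nose lowered so that the wall or floor takes the weight. You could not reliably tell that rest from freezing by eye, so tuning against your scores would carry the error forward and could conceal extinction.

Hold off on the sixteen surgeries. There is too little evidence to name a safe load or promise that habituation helps.

Weigh the complete assembly, cement included, and fit a few pilot animals. Once they are habituated, and before any shocks, film them from the side for 45 minutes with and without the headstage. Compare movement, stillness, and propping.

If they prop it, or stillness increases beyond daily fluctuation, retest with a smaller battery. Because you need onset times, also consider a counterbalanced tether and commutator. Tune your cutoff once head carriage is normal.

If ambiguous bouts remain frequent, measure freezing in separate, unequipped males on the same schedule, and align firing to tones instead.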